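A promoter described as cell-specific can also be active elsewhere at the stage that matters. In C. elegans, existing reporters for the excretory cell promoters pgp-12 and glt-3 are also expressed in other embryonic tissues. The usual approach, trusting the label and reading rescue as cell autonomy, could therefore credit one cell with a rescue supplied by others. Be alert whenever you use promoter-driven rescue or depletion to locate a gene's action, and the phenotype develops before the stage at which the driver was checked.

Why these reporters are expressed elsewhere is unknown. Other constructs, including single-copy insertions, may or may not give extra expression at times and levels that affect rescue, so check yours, and do the same for drivers in other cells.

Image whole embryos carrying a reporter for your exact promoter fragment, at your working copy number, throughout the period when the gene acts. If other cells express it, first try repeating the experiment with a cleaner driver, or use mosaic analysis.

For the excretory cell, a workable driver is the 785 bp upstream of the T28H11.8 start codon. Its reporter is detectable only in that cell, in both embryos and larvae. It is active by the threefold stage, and depletion with it produces canal defects by L1. Lumens still begin to form, possibly because the driver starts late or depletion is incomplete, so do not conclude that your protein is dispensable for initiation.

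To test whether the cell needs a protein, tag the protein with the ZF1 degron and express ZIF-1 from this promoter. This can take tagged protein below detection in the larval excretory cell while neighboring tissues retain it. Include a driver-only control, and place the tagged allele over a null to look for incomplete depletion.

Even without a driver, endogenous ZIF-1 degrades ZF1-tagged proteins in early embryonic somatic cells. Some tagged alleles are viable with wild-type zif-1 and others are lethal, so first compare hatching and canals in tag-only animals and animals lacking the degron. If the protein is needed in those early cells, use the viable zif-1(gk117) background, which prevents this early loss. If the tag alone causes defects, retest it in that background.

With pgp-12 or glt-3 rescue alone, write that the result is consistent with action in the excretory cell. Claim cell autonomy only after rescue or depletion with a driver verified when the gene acts, or after mosaic analysis.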